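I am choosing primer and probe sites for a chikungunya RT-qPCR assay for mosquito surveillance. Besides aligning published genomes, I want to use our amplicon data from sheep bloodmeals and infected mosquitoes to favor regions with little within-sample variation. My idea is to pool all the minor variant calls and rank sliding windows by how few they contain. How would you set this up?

Screen each bloodmeal batch for excess G>U before pooling anything. Sequencing chikungunya in sheep blood can give around three to five times as many calls in one batch as in another, largely through rare G>U changes, and enzymatic fragmentation does not prevent it. Those extra calls probably come from sample handling. Pooled with the rest, they could make a well-conserved, G-rich window look variable.

Reduce the meals and the mosquito libraries from the same runs to a shared depth. With no substitution class filtered out, chart the frequencies of all twelve classes for each library. If G>U stays comparably low, pool and rank as you intended.

If G>U dominates a batch, try using an unaffected meal from that stock in its place, or the stock itself after the same screen. Failing that, try omitting G>U calls within the affected frequency range from meal and mosquito data. These workarounds have yet to be proven, and omission can hide a true mismatch under a primer. If you do omit calls, rank the windows with and without them and order primers for those that score well on both lists.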